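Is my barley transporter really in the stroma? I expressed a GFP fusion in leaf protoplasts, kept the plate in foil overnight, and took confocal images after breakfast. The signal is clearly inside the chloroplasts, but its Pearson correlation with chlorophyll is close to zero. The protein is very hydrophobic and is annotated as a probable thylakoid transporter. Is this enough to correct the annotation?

Protoplast images show how far a protein has travelled, and darkness can stall thylakoid delivery while import continues. Even a hydrophobic protein can therefore look stromal.

Repeat with one lit plate and one dark plate, at 22 °C for 12 hours, coinciding with the seedlings' daytime. Include a soluble stromal marker under each condition. If only your transporter joins chlorophyll in light, trust the lit result, and read the dark plate as showing import. If the plates agree, either serves. This behavior is established for just one overexpressed protein, so yours needs testing.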